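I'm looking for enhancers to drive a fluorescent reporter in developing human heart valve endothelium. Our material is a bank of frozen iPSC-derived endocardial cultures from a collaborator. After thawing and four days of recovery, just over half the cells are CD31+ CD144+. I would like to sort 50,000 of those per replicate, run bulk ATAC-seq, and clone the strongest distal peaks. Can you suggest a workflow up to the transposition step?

A strong peak from that population could belong to a blood vessel enhancer. Endocardial differentiations also produce vascular endothelium, which carries CD31 and CD144 too, and bulk ATAC-seq pools the open chromatin of both. Separate them before preparing nuclei, taking LEPR+ CLDN5− cells as endocardial and CLDN5+ cells as vascular. LEPR is the right positive marker because it covers valve endothelium. An NPR3 gate would steer you toward chamber enhancers, since valve cells do not express it.

1. Thaw a spare vial for a trial run. Evidence for the sort is limited to one line under one protocol, with no transcriptome-wide purity check.
2. Validate extracellular-epitope antibodies without fixation. Include known vascular cells, because an apparently CLDN5-free culture may only mean that your antibody binds inside the cell.
3. Stain recovered cultures for CD144, LEPR, CLDN5 and viability. CD31 adds nothing once you have shown that every CD144+ cell has it.
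4. Gate viable singlets and then CD144+ cells. Display LEPR against CLDN5, with a fluorescence-minus-one control defining each axis.
5. Sort both populations, with extra cells for RNA, and log each batch's vascular proportion. With weak LEPR staining, fall back on CD144+ CLDN5− and test for LEPR enrichment in the RNA.
6. Transpose the fractions separately, but hold sequencing until qPCR confirms shared CDH5, with higher LEPR and sharply lower CLDN5 on the endocardial side. ADGRG6, ART4 and TMEM108 should follow LEPR, while PDGFB, A2M and PREX2 should follow CLDN5.
7. If the fractions look alike, return to human fetal single-cell data for new surface markers, keeping valve, chamber and vascular clusters apart.

Favor peaks that are more accessible in the endocardial fraction than in its vascular partner. They come from fetal-like, endocardial-enriched cells that may include chamber endocardium, so check them against primary valve cells before calling any a valve enhancer.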